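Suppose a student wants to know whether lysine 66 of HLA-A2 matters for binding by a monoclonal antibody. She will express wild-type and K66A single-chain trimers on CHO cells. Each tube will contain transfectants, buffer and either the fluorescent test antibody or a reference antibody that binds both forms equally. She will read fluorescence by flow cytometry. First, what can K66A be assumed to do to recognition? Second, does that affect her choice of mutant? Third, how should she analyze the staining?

1. Receptors differ in their dependence on lysine 66, so K66A silences many T-cell receptors while sparing some. That matters when building a nonactivating control, where you would try V152E first and verify it with your own T cells at matched expression.

2. It does not. Her tubes contain no T cells, and residue 66 is the very thing she is asking about.

3. She should keep K66A, divide background-corrected test staining by reference staining, and compare that ratio with wild type, reading a drop as impaired antibody binding.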